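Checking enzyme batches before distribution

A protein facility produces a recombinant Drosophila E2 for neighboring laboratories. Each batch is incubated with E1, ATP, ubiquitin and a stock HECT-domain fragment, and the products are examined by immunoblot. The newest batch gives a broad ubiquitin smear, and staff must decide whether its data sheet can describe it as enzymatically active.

Most people would first run a tube without E2 and approve the batch if that lane were empty. Yet a catalytically inert protein can pass this test with truncated HUWE1, and whether other fragments share the weakness is unsettled. Instead, show that each batch accepts ubiquitin from E1 without ligase, giving a band roughly 8.5 kDa larger that reducing agent eliminates. Also include an equal amount of folded, active-site cysteine-to-alanine E2 as the negative standard in the ligase assay. Certify transfer only when the batch charges and this standard gives no smear.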